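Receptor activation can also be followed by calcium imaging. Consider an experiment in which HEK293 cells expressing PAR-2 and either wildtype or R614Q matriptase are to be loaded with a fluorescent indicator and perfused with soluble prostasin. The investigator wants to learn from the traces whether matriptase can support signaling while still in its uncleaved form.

Perfusion alone cannot settle this question. In HEK293 luciferase assays, soluble prostasin stimulates wildtype but leaves R614Q silent, whereas coexpressing active, membrane-anchored prostasin with HAI-1 lets the mutant signal. Calcium imaging may behave differently, but should not be presumed exempt.

Pair the imaging with a PAR-2 luciferase assay, cotransfecting matriptase, full-length active prostasin and a constant amount of HAI-1. Include each protease singly and the inactive forms, matriptase S805A and prostasin S238A. Accept the loss of control over dose and timing, and let these wells decide whether the zymogen functions.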